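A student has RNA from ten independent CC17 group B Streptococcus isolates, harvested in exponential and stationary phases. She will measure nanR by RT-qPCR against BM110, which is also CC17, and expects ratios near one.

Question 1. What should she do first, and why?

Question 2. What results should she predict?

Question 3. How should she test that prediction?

Check the reference and all ten isolates for an intact SagCOH1II restriction-modification system. That answers the first question, because shared ancestry does not ensure shared methylation. This system both obstructs transformation and increases nanR transcription by methylating upstream DNA. Its absence makes BM110 convenient to manipulate, but leaves its nanR expression as low as that of a mutant deleted for the system.

For the second question, she should predict about nine isolates above BM110 in both phases. Carriage is near 90%, and 10 × 0.9 = 9. Any noncarrier should resemble BM110.

For the third, she should confirm that carrier DNA resists an enzyme blocked by this methylation and that the upstream motif is present. She should then choose dilutions from a cDNA series of one carrier and BM110, include both on every plate, and compare normalized expression by carriage, counting each isolate once. Evidence from naturally negative CC17 strains is sparse, so she should check any she finds against BM110 and seek another cause if they differ.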